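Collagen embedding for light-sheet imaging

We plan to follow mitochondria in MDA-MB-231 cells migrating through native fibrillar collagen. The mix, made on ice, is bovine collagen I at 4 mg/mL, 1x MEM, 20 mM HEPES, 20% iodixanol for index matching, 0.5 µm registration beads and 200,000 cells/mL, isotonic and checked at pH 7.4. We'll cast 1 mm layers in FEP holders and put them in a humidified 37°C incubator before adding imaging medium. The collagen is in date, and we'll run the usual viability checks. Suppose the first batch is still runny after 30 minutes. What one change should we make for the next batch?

The usual suspects for runny collagen are pH, concentration and temperature, but your description leaves little room for them. The mix is isotonic at pH 7.4, HEPES should hold it near there, and 4 mg/mL is ample. A 1 mm layer warms within minutes, even in FEP. The cells and a normal dose of registration beads occupy too little volume to interrupt the network.

Time is a more serious candidate. Bovine collagen is often pepsin-extracted, and without its telopeptides it can take an hour or more to set fully. Still, at this concentration and 37°C, I'd expect some thickening by half an hour, so simply waiting longer may not solve it.

The unusual ingredient is iodixanol. Being gentle on cells doesn't make it inert towards a protein that is assembling. At 20% you have roughly 130 mM of a bulky molecule carrying nine hydroxyl groups and several amides. Fibril formation relies on weak, water-mediated contacts between triple helices, and hydroxyl-rich solutes such as sugars and glycerol can inhibit it. Iodixanol could plausibly do the same. Even if the gel eventually set, delayed nucleation could change the fibril and pore structure through which your cells migrate, and viability checks wouldn't reveal that.

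Fortunately, you only need index matching when you image. Iodixanol is tiny compared with the pores of a collagen gel and should diffuse through a millimetre in a few hours, even from one exposed face.

So for the next batch, move the iodixanol to after gelation. Replace its volume with isotonic buffer, cast as before, then equilibrate the set gel for about three hours in a generous excess of imaging medium containing 20% iodixanol. I think interference is more likely than not, though slow bovine collagen remains possible. For that reason, leave the first batch in the incubator for another hour before discarding it, which will show whether assembly was merely delayed.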